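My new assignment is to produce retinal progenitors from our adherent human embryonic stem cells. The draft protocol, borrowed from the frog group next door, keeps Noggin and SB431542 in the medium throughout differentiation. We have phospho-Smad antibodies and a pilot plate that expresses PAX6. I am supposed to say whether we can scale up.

A quick approval could mistake forebrain for retina, since both express PAX6. Continuous dual blockade can repress eye-field genes in these cells.

In frog caps it promotes retina, and truncated type II BMP receptor can deliver it unintentionally, suppressing Smad2 while BMP persists. BMP-only claims therefore need titration against both phospho-Smads, stopping before Smad2 drops, and possibly no dose works.

I'll compare Noggin with and without SB431542, measuring phospho-Smad1/5/8, phospho-Smad2, eye-field transcripts and retina formation. Even four days' exposure might hurt. The evidence is thin and inconsistent, so our line needs its own test.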